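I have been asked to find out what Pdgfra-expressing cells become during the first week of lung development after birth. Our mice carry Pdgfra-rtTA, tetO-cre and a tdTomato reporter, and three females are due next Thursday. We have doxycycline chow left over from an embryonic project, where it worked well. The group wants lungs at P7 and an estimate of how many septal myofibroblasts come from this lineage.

My first thought is to change the food when the litters arrive. But who eats it? Only the dam does, and once the placenta is out of the picture, her pups depend on whatever drug enters her milk. That is probably too little. Cells that failed to recombine would look as though they came from another lineage, and my estimate would be low. I need to inject the pups themselves.

I will leave the pregnant females on ordinary food, because embryonic induction marks additional lineages, including some endothelium.

On P0, I will weigh each pup and give it one intraperitoneal injection of doxycycline at 100 mg/kg. The volume in microliters is dose (mg/kg) × weight (g) ÷ concentration (mg/mL). If I make up 10 mg/mL in sterile saline, a 1.4 g pup gets 14 µL. I will use a 30-gauge or finer needle and watch for leakage.

That same day, the dams go on 625 mg/kg doxycycline chow until collection at P7. I must therefore describe the label as covering a week of Pdgfra expression, since cells can recombine well after birth.

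Before trusting the first litter, I will compare it with undosed pups of the same genotype, which should have only rare red cells. Then I will count the fraction of PDGFRα-positive cells that are red, which is my efficiency. Fate is a separate count of the red cells carrying SM22α or ADRP. I expect mostly SM22α, but sparse labeling could show that too. If coverage is poor, I will check my injections and then pilot repeat doses.

The advantage over chow alone is reported without figures, and the milk explanation is presumed. A chow-only litter scored the same way would show me how much it matters in our colony.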